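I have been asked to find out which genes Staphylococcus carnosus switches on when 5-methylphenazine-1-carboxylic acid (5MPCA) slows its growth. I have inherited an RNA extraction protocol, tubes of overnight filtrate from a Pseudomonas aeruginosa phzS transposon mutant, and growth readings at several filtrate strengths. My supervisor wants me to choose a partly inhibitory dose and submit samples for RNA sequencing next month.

Growth readings in spent medium reflect everything the producer secreted and consumed. PhzM makes 5MPCA and PhzS turns it into pyocyanin, so I see why someone chose this mutant. Yet such cultures can end the night with virtually no 5MPCA, for reasons still unsettled. I could sequence a response to entirely different molecules. Findings vary among labs, so I will analyze the inherited tubes while preparing a better source.

Above all, I need Escherichia coli K-12 with constitutive phzA-G, phzM and late-frameshifted phzS on a plasmid of low to medium copy number. I will recreate the frameshift at nucleotide 998, since I cannot assume a full deletion works, then sequence the plasmid and move it into fresh cells. My controls will carry empty vector, the precursor genes phzA-G alone, or the unbroken pathway.

They will all shake overnight in LB at 30 °C. Dropping selection costs yield, so I will keep it if S. carnosus tolerates the drug, with equal carryover throughout. I will pellet cells at 7,000 × g for five minutes and use a 0.22 µm filter.

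Color cannot identify the product. I will therefore dilute aliquots 1:1 in methanol and run positive-mode LC-MS, allowing 10 ppm around m/z 239.0815 for 5MPCA and 211.0866 for pyocyanin. The first should be absent from my controls.

Reduction makes the filtrate more active, so every sample and control gets 5 mM dithiothreitol at the last moment. I must also titrate it and test it alone on this organism.

Next I will repeat the twofold dose series with vigorous aeration, as activity vanishes without oxygen. I expect to need roughly half to full strength. Equally diluted controls will account for depleted nutrients. Only then will I choose the sequencing dose, and I will attribute the response to the mixture of 5MPCA and its red derivatives, pyorubin.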